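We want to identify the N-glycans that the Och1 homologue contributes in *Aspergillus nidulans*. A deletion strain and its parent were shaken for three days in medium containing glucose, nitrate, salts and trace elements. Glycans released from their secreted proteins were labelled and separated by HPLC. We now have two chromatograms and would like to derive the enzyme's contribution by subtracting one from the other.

Both cultures grew only in minimal medium, where the parent may not use this enzyme.

To a first approximation, a parental trace sums core glycans, medium background and Och1 products. The mutant supplies the first two, so subtraction reveals the third. But products require both a functional enzyme and its expression. Without expression, the difference is zero however capable the enzyme is. This probably explains why *A. fumigatus* shows Och1-dependent glycans in Sabouraud broth but not minimal medium. Whether your species behaves similarly needs testing.

Each term therefore suggests a step:

1. Vary expression by growing both strains in Sabouraud and minimal medium, ideally piloting others.
2. Identify background with uninoculated blanks from the same batches.
3. Force expression by complementing the mutant from the constitutive *gpdA* promoter.

Read the chromatograms well beyond a Man9GlcNAc2 standard. Genuine products occur in parent and complement but in neither mutant nor blank. Peaks confined to the complement indicate a working, probably uninduced enzyme. If nothing differs, investigate expression and redundancy. Establish structures with mass spectrometry and mannosidases.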